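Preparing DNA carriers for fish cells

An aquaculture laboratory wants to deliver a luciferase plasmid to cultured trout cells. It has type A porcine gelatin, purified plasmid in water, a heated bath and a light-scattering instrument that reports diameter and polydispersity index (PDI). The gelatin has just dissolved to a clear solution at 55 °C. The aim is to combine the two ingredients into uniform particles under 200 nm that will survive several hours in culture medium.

Cool the gelatin before it meets the DNA. Hot, flexible chains might seem better at wrapping a plasmid, but mixing at 55 °C tends to give particles over twice as large, and far less uniform, than mixing at 37 °C or room temperature.

Equilibrate both solutions at 37 °C in purified water near pH 6. Add plasmid at 100 µg/mL to an equal volume of gelatin and vortex at full speed for one minute. Try gelatin at 2–10 mg/mL, giving mass ratios of 20:1 to 100:1, and measure zeta potential as well as size. Neutral complexes aggregate, so select a tested ratio with a slight charge, a diameter of 150–200 nm and a PDI near 0.2.

Heat becomes useful once the particles exist. Four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C improve their survival in medium without chemical crosslinking.

This guidance rests on one gelatin, so compare mixing temperatures with your own, and count particles before and after incubation under your culture conditions.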